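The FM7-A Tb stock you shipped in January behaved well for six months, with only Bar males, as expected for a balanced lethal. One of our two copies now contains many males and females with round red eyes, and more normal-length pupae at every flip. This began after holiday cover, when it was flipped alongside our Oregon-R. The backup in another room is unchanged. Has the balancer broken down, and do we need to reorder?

This is almost certainly Oregon-R contamination, and you shouldn't need to reorder. Stray wild-type flies would explain the round red eyes in both sexes, the long pupae and the timing, and they take over quickly. Balancer breakdown is much rarer.

Discard the affected copy, since even its Bar females may now carry a wild-type X in place of the lethal. Check that the backup has only Bar males and females with kidney-shaped or narrow Bar eyes, then expand it into two or three vials and score the next generation. Reorder only if round-eyed flies start accumulating there too.

Repeat any crosses set up from the bad copy since the holiday. In future, flip wild types separately and label this stock "Bar males only" for whoever covers.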